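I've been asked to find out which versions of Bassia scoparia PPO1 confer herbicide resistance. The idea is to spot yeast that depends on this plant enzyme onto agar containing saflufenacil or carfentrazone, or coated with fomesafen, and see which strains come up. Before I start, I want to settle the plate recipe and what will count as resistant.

Most people would pour one medium for everything, but that can let wild type grow and conceal real differences. Saflufenacil suppresses this yeast better at pH 3 than at pH 6, while carfentrazone does better at pH 6. I'll check wild type first on 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6. Those doses work, though smaller ones might too. A fomesafen coating fails at both pH values, despite its potency against the enzyme. Wherever wild type grows, I'll withhold the resistance call and test enzyme or plants.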